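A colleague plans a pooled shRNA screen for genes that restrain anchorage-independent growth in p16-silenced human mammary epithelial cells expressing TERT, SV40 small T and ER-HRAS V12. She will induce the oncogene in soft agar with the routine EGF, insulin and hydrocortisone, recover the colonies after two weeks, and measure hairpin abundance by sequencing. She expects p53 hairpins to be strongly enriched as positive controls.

Leave out all three supplements for the first three days, then restore them, with 10% serum in the cell layer and the oncogene induced at plating. When supplemented throughout, these cells form many colonies even with intact p53, so her positive controls may barely stand out. The delay separates knockdown from control colony counts, but is not proven better head to head. Before committing the library, she should plate one batch each of control and p53-knockdown cells under both schedules, in triplicate on the same day, and screen under the schedule that separates them clearly.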